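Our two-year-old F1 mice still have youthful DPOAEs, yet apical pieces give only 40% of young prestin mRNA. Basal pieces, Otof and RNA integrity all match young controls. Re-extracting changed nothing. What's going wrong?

Probably nothing is going wrong, and the old apices have lost outer hair cells. Aging mice often lose them at the apex even when the base is preserved. Prestin comes from outer hair cells, whereas adult Otof comes mainly from inner hair cells, so that loss would give your pattern. DPOAEs can stay nearly youthful in old mice with half or more of these cells missing, even at the places tested. Why is unsettled, but the survivors may suffice, or healthier basal cells may contribute. The usual frequencies, 8 kHz and up, also barely test the most apical fifth of the cochlea. With good RNA and a repeatable result, I'd stop extracting.

The quickest test is to count cells in a spare ear or in a few mice from the same cohort. Stain whole mounts for myosin VIIa and prestin, add phalloidin and DAPI, and count over exactly the stretch you take for RNA, with young ears of the same cross alongside. Phalloidin will show the scars that distinguish cells lost in life from dissection damage. If about 40% of the outer hair cells remain, cell loss accounts for your result, however good the emissions look.

If the rows are largely complete, the next possibility is less prestin mRNA per surviving cell, and you may have some of both. Run Ocm on your existing cDNA as a second outer hair cell marker. A matching fall favors cell loss, while normal Ocm with low Slc26a5 favors downregulation. Since Ocm could itself change with age, RNAscope scored per cell is the way to settle that.

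Less likely, the fragile old apices are shedding outer rows during dissection, which would also spare Otof. Suspect this if cochleae fixed intact have full rows but both outer hair cell transcripts are low. In that case, inspect each piece before lysis and leave the lateral wall attached in both age groups.

For the next cohort, use one ear for RNA and the other for counts, cut at the same landmark, and add ABRs at 4 and 5.6 kHz and DPOAEs at lower stimulus levels. These may reveal a deficit, but normal results won't rule out cell loss. Until you have counts, report this as less prestin mRNA per apical piece, without calling it downregulation, and say that DPOAE amplitudes were maintained at the levels tested but outer hair cell survival was not assessed.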